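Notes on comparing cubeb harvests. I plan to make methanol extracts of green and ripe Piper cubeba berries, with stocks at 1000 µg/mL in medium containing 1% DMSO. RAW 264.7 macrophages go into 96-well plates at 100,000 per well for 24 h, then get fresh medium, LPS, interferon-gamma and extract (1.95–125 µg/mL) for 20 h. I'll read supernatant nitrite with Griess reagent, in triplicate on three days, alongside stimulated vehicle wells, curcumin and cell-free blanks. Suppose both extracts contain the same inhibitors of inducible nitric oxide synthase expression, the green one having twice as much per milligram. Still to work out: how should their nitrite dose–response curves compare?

The Griess assay works best on clear solutions, and using it to measure inhibition assumes that every well holds a similar number of healthy cells. A crude cubeb extract, with its lignans, terpenes and pigments, guarantees neither.

Cell damage is the more serious possibility, because dead macrophages make no nitrite. To distort your comparison, though, it would have to be substantial at the concentrations where nitrite falls by half, and nothing you describe suggests that. It is most plausible at the top dose or two, so check viability in the stimulated wells after removing the supernatant and exclude damaged doses from the fit. Extract colour should be slight at these dilutions, and cell-free blanks containing extract will correct for it. DMSO reaches only 0.125%, which these cells normally tolerate well.

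You should therefore see two curves of the same shape on a logarithmic concentration axis, with the green extract shifted left by a factor of two, or one step of your dilution series. Its IC50 should be about half that of the ripe extract, so 31 µg/mL green should match 62.5 µg/mL ripe. The curves should converge at very low doses and share the same lower plateau if your range reaches it.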